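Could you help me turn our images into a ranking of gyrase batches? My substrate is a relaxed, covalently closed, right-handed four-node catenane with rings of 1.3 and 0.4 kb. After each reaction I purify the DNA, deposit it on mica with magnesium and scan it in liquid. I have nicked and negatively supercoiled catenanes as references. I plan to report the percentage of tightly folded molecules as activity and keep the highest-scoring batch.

Calibrate first, because your best batch might score lowest. Most plectonemes vanish on Mg²⁺-treated mica. Right-handed interlinking adds positive writhe that can fold a nicked ring, while the negative supercoils gyrase introduces oppose that folding.

Start by confirming that an unlinked supercoiled plasmid retains few crossings under your conditions. Then score both references, including untraceable molecules, expecting more clusters in the nicked one. Image your starting substrate too, since the narrow evidence concerns nicked rings and yours are closed. Finally, rank batches by a supercoiling gel, using shape only if it tracks that result.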